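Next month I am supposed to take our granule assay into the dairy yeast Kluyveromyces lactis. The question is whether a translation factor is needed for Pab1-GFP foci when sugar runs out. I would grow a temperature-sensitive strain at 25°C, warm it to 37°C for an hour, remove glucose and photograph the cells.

Few foci wouldn't settle this. In Saccharomyces cerevisiae from YPD at 25°C, that same warm hour suppresses the granules seen 10 minutes into starvation, with no mutation involved. I can't assume K. lactis does this too, so I'll starve its wild type with and without warming.

If both respond well, I'll keep the hour. If the warmed cells stay poor, I'll try a 10-minute shift or unheated depletion, recheck wild type, and make sure the factor is really inactive or depleted before interpreting the mutant.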